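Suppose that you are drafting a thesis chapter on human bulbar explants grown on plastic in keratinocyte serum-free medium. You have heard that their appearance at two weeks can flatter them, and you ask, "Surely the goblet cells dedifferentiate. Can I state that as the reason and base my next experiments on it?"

1. State the effect firmly. Day-14 outgrowths stain for MUC5AC and release mucin, although the transcript is undetectable and lysates contain almost no full-size protein.
2. Offer dedifferentiation only as a possibility, because squamous cells outgrowing a few working goblet cells could give the same picture.
3. Blot reduced lysates from days 7 and 14 (12 µg per lane, 3–8% Tris-acetate), because the MUC5AC smear near 500 kDa reveals the loss under either explanation.
4. Divide by each donor's fresh-cell signal to show how much remains, and build the chapter on that measurement.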